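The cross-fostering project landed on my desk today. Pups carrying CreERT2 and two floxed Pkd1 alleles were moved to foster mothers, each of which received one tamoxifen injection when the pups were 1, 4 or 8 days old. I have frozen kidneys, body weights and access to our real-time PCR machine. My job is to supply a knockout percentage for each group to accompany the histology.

Can I measure the youngest group and extrapolate from weights? No, because measured kidney deletion can shrink much faster than the pups grow. I might see tens of percent from the earliest induction, under a tenth a few days later and only about 1% by day 8. Those are loose expectations from one allele and Cre line, so each group needs its own measurement.

With flox/flox animals, percent deletion is 100 × (1 − R/R0). Here R is the quantity of an amplicon within the floxed region divided by one outside it, and R0 is the same ratio in wild type. But a 1% loss moves the inside amplicon by only about 0.015 cycles, which our machine cannot resolve. Excised circles can also survive and amplify as though nothing had been cut out.

I will therefore run primers across the recombined junction for all three ages. My standards will be known amounts of recombined DNA in unrecombined DNA, extending below 1%, and uninduced kidneys will set the background. Until deletion proves comparable, milder histology cannot be credited to age.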